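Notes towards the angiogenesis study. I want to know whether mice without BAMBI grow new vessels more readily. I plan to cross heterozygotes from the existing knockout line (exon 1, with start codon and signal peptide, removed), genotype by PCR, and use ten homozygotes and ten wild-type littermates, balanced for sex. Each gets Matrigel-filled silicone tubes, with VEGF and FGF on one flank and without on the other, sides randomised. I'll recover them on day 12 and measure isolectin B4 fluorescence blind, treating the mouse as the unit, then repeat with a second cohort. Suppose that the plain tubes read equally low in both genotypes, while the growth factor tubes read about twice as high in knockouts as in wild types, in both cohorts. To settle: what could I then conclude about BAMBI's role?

I could conclude that BAMBI normally restrains growth-factor-driven angiogenesis in this implant model. Losing it roughly doubles the endothelial signal in response to VEGF and FGF, without detectably promoting ingrowth into unsupplemented Matrigel.

Isolectin B4 fluorescence reflects the amount of endothelium that has entered the tube. The equally low plain tubes argue against a difference in background signal or spontaneous invasion, so the excess depends on the stimulus. Littermates, balanced sexes, randomised sides and blind reading make a systematic bias unlikely, and the second cohort makes chance a poor explanation.

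Might a second start site leave the knockouts with some BAMBI transcript? To matter, it would have to yield a working protein, and the deletion removes both the normal start codon and the signal peptide that directs BAMBI into the membrane. A downstream product is therefore unlikely to function as a surface decoy receptor. Even if some activity survived, it would bring the knockouts closer to wild type and make the twofold difference an underestimate, so the conclusion holds.

Because the deletion is body-wide, the result applies to the whole animal and does not identify the responsible cell type or pathway. It does answer my question: mice lacking BAMBI grow new vessels more readily when given an angiogenic stimulus.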